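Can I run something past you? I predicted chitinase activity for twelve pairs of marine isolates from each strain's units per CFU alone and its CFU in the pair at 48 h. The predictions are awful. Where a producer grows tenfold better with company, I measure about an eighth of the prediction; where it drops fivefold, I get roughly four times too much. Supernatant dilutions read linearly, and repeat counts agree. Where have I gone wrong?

Your calculation assumes that activity scales with final CFU. Ten times an eighth is 1.25, and a fifth times four is 0.8, so activity per millilitre has barely changed from monoculture.

My best bet is that activity plateaus with density, perhaps through product repression or limited inducer. Alternatively, the enzyme was made early and persisted. Clumping or attachment to chitin could also skew CFU reproducibly.

First replot against the summed monoculture activities per millilitre, which should suffice on the plateau. Then grow each strain alone to densities spanning your counts, varying nutrients or enzyme-free partner medium while fixing chitin and harvest time. Fit activity = un/(K + n), with density n, plateau u and half-saturation density K. Sum the curves at the coculture counts. Remaining gaps suggest altered secretion or calibration error.

If predictions still fail, sample two contrasting pairs and their monocultures at 6, 12, 24 and 48 h. Activity levelling off before the counts diverge supports early production. Otherwise, check abundance by strain-specific qPCR on whole culture, including solids.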